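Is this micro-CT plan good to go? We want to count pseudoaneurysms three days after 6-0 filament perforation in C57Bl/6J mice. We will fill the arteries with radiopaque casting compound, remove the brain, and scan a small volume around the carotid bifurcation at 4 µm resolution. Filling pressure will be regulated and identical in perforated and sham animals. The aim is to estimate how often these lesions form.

Best answer: Bulges caused by overfilling are what people usually query, but regulated pressure and matched shams cover that. I would look instead at your narrow field of view, which presumes that a probe inserted by feel did its damage at the planned spot. Probes that resist bending can go through the side of a pliable tube at a turn well before that spot.

A pseudoaneurysm forms where the wall was breached. If the breach is upstream of your volume, or stays on the skull when the brain comes out, you will count that mouse as negative and underestimate the frequency, possibly by a great deal.

It needs one change. In this strain the filament appears mostly to pierce the proximal intracranial carotid, probably because the artery swings sharply just inside the skull, and pseudoaneurysms do occur there. Some tears are more distal, so shifting the same small window won't do. Free the cast artery under direct vision, cutting level with the inner opening of the carotid canal, and scan from that cut to the proximal anterior and middle cerebral arteries. Before calling any mouse negative, examine the stump left in the bone. If lesions keep meeting the cut edge, consider keeping bone and artery together.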